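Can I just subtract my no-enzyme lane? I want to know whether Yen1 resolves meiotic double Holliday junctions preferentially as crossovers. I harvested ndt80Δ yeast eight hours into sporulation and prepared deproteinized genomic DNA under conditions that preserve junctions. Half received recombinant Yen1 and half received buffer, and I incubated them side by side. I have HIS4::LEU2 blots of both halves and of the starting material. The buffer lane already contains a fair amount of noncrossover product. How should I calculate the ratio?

Yes, subtracting the buffer lane is right for your experiment.

That subtraction becomes misleading when a nuclease is induced inside living ndt80Δ cells. They go on making double-strand breaks, and the enzyme probably cuts young intermediates that would otherwise have matured into noncrossovers. The control then builds up more background than the treated culture, which makes an evenhanded enzyme look crossover-specific. In that setting, you have to stop new breaks and let products plateau before induction.

Your enzyme, however, met deproteinized DNA. Neither tube has the machinery to make meiotic breaks or repair them. The noncrossovers present at harvest are a fixed amount shared equally by both halves, so you can proceed normally.

1. Quantify crossover and noncrossover bands from the XhoI and NgoMIV double digest, expressing each as a percentage of total lane signal. Use an unsaturated exposure.
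2. Compare the buffer sample with the starting material. They should be similar if the junctions survived incubation without falling apart.
3. Use an XhoI digest to confirm that Yen1 removed junctions as products appeared. A two-dimensional gel will show whether the starting molecules were mostly interhomolog double junctions.
4. Calculate (crossovers with Yen1 − crossovers with buffer) / (noncrossovers with Yen1 − noncrossovers with buffer).
5. Repeat with independent DNA preparations, and report both differences alongside the ratio. A small denominator on top of a large baseline will be noisy.

A result close to one indicates unbiased resolution, while a reproducibly much larger value indicates a crossover preference. Keep the conclusion to what purified Yen1 does to extracted junctions at this hotspot. Those junctions have lost the proteins that surrounded them on the chromosome, so the number does not establish what Yen1 contributes during normal meiosis.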